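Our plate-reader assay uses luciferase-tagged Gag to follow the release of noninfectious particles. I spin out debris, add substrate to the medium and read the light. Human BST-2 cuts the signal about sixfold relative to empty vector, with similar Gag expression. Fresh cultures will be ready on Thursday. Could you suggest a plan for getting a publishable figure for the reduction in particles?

Normally one takes the luminescence ratio as the particle ratio, but luciferase glows whether or not it is inside a particle. With particles tethered, free reporter may supply most of the remaining light. Regard sixfold as a likely minimum, with the real effect possibly several times greater. Not every lab finds such a gap, so use Thursday's harvest to look.

Hold back a sample of each cleared medium and pellet matched volumes at 23,000 g for three hours. Read the starting medium, resuspended pellet and spun supernatant under matched lysis and buffer conditions, within the linear range. Scale for volume and confirm that the fractions recover the starting signal, since losing a faint pellet overstates the effect.

Your figure is vector pellet signal divided by BST-2 pellet signal, corrected for cellular Gag. It tracks particle number if tagged Gag per particle is comparable. Support it by blotting a dilution series of the vector pellet beside the BST-2 pellet, watching for altered cleavage. If both conditions pellet a similar share of their signal, your quicker assay is sufficient.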